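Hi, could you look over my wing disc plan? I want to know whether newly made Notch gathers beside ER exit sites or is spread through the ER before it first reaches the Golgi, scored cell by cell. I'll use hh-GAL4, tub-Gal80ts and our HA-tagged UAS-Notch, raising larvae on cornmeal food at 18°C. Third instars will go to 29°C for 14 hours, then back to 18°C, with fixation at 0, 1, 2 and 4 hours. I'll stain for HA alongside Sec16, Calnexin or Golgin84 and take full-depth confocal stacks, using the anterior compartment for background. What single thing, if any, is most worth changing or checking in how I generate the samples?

Your question depends on seeing Notch that has not yet reached the Golgi, so what matters most is the age of the tagged protein at fixation. The markers cover the relevant compartments, the anterior cells give a suitable background reference, and full-depth stacks avoid sampling bias in this tall, polarized epithelium. Cornmeal food and rearing at 18°C raise no particular concern.

The timing is more troublesome. Membrane proteins generally travel from the ER to the Golgi within tens of minutes to a couple of hours. Even allowing several hours for Gal80ts inactivation and transcript accumulation, 14 hours at 29°C should leave tagged Notch throughout the secretory pathway, at the surface and in endosomes by your first fixation. Returning to 18°C will not give a clean chase, because repression takes time to recover and existing mRNA continues to be translated. All four samples would probably contain molecules of mixed ages.

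Could the markers rescue this? Only partly, because Drosophila exit sites sit directly beside Golgi stacks, so HA next to Sec16 could be waiting to leave the ER or already in the Golgi. Prolonged overexpression could also saturate folding or export and create the diffuse ER distribution you are testing for. The best opportunity is when HA first appears, while levels are low and downstream compartments are still empty. Cells will switch on at somewhat different times, but your cell-by-cell scoring accommodates that.

The one change I would make is to replace the long pulse and chase with fixation during the onset of induction at 29°C. Try hourly samples from about two to eight hours, a range that is my estimate for your line, and score the earliest HA-positive cells before Golgi or surface signal builds up. The present schedule is very likely to miss that first passage.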